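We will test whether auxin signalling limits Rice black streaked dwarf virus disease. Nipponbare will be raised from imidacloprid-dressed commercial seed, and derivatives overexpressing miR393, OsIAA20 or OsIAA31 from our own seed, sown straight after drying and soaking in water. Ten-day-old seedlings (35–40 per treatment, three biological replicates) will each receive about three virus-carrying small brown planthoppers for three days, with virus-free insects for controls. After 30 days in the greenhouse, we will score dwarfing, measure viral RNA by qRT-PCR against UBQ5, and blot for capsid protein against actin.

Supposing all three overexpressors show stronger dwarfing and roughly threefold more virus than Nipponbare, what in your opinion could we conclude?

The obvious reading is that auxin signalling restricts the virus, since three ways of dampening it all worsen disease. That requires equal inoculation, however. The transgenes might affect planthopper survival, but there is a much larger difference: only Nipponbare received imidacloprid. This systemic insecticide should still be active in ten-day-old seedlings, curbing feeding and transmission unless the colony is highly resistant. All three untreated lines could therefore show more dwarfing and threefold more virus without any auxin effect, and virus-free controls would not reveal it.

The result could not be attributed to auxin. Use untreated Nipponbare seed produced alongside the overexpressors, and record insect survival and the proportion of plants infected.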